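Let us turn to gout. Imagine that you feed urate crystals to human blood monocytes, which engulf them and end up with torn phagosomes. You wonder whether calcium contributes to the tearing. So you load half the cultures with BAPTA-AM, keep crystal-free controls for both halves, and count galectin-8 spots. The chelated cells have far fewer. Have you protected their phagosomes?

You cannot tell yet. Calcium escaping through a tear can be what summons galectin-8, so your chelator may have silenced the alarm. Stain for galectin-3, which still arrives under chelation. Count its compartments independently, subtract the matching crystal-free counts, and compare those differences. Treat galectin-8 as a separate cellular response. If it disappears while galectin-3 holds or climbs, suspect failed recruitment. That check matters because our evidence comes from bacterial damage in macrophages. And since galectin-3 prefers big tears, measure the escape of preloaded dextran before claiming protection or excluding small ones.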